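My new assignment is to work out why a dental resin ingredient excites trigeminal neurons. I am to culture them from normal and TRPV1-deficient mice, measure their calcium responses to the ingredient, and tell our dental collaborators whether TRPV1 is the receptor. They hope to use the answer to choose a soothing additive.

A quick genotype comparison could make me name TRPV1 when TRPA1 carries the signal. With the nitric oxide donor SNAP, unsensitized mouse dorsal root ganglion neurons lose almost all their TRPA1 response after TRPV1 deletion, yet keep most under acute blockade. Mustard oil misses that loss.

Other agonists give mixed results across labs, so I need to check this ingredient in trigeminal cells. I'll begin by adding normal cultures with TRPV1 blocked by 1 µM BCTC, applied three minutes ahead. I'll name TRPV1 if blockade and deletion cut both peak size and responder numbers alike.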